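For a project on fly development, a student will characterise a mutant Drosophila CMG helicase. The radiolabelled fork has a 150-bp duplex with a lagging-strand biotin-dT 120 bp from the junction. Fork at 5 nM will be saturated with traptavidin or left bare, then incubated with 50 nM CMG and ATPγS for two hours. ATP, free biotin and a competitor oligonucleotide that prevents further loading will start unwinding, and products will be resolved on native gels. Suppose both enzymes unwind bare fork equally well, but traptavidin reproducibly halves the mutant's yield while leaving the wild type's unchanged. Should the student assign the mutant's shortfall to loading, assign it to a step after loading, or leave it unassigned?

We have a defect that appears only when the mutant meets a fork carrying traptavidin. Since traptavidin is present during both loading and unwinding, the order of additions cannot tell us which stage suffers, but the geometry helps. CMG loads at the single-stranded tail and covers a few tens of nucleotides at most, whereas the biotin sits about 40 nm away along a fairly stiff duplex. Direct obstruction of loading is hard to picture. Traptavidin might instead sequester the mutant in solution, but we would need the mutation to have created a new affinity for it, and nothing points that way.

Could the long incubation blur the stages? ATPγS can be hydrolysed slowly, so some helicases may creep into the duplex before we add ATP. Yet any that travelled far enough to meet the block would already have loaded. Creeping would change when the encounter happens without making it a loading event.

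The strongest rival is a loading weakness hidden by the tenfold enzyme excess. If the wild type stacked several helicases on each fork and the mutant only one, bare yields could match while the wild type had more attempts at the obstacle. That requires both multiple loading and frequent failure of a single normal CMG at the block. Because CMG tracks the leading strand and excludes the lagging one, it should usually pass this adduct unaided, so we have little reason to favour that account.

The competitor prevents replacement of helicases that fall off, and free biotin stops any released traptavidin from rebinding. Both enzymes face the same substrate and gel, so a detection artefact should affect both. What yield cannot distinguish is stalling from dissociation.

The student should assign the shortfall to a step after loading, most likely passing the lagging-strand block, without specifying whether the mutant stalls or falls off. We can be fairly confident of this, although it is inferred from the substrate's design and loading itself was not measured.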